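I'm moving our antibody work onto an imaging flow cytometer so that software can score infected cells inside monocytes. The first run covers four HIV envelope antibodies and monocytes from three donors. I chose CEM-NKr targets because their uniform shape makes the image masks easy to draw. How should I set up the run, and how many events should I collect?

The usual plan is to take a uniform line and collect more images if uptake looks rare, but extra images cannot reveal engulfment that never happened. CEM-NKr cells may yield only background, most likely because they are larger than the monocytes that must surround them.

1. Build your masks around infected primary CD4+ T cells. They are smaller, and a preparation with 10–40% p24-positive viable cells will serve.
2. Give 30,000 targets 0.05–1 µg/mL antibody for half an hour at 37°C. Include isotype-matched irrelevant and antibody-free wells.
3. Add 90,000 labeled monocytes for three hours.
4. Wash, stain surface CD3, then fix, permeabilize, and stain p24.
5. Set the p24 threshold on antibody-free wells. Report the percentage of positive monocytes above the irrelevant control, using CD3 to reject attached targets and the images to distinguish whole cells from fragments.

Experience with the line differs among labs, and size is only the likely cause, so include both target types for your first donor. Choose your event count from that pilot's uptake frequency.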